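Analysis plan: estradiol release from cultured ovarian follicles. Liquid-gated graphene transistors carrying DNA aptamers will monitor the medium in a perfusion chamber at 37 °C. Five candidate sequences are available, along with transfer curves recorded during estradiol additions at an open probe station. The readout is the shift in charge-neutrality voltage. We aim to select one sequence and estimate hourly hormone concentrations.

Selection and calibration will rest on data collected in medium at 37 °C. Estradiol carries no charge, so graphene senses the rearrangement of charged DNA upon binding. Temperature changes the unbound conformation and may abolish or invert that signal without preventing binding. Probe-station rankings could therefore mislead even after baseline subtraction.

All five sequences will be titrated at 21, 25, 30, 35 and 37 °C, in triplicate, with a nonbinding control. After baseline stabilization, each ascending dose will equilibrate for about 15 minutes. Amplitudes will be compared within devices.

Signed shifts S will be fitted to S = Smax·c/(K + c), where c is concentration, Smax is a plateau of either sign and K is an apparent dissociation constant. We will select a reproducible responder with no silent window near 37 °C and convert unsaturated readings by c = K·S/(Smax − S).

Flat responders will be labeled silent, with binding unresolved pending calorimetry. Because the evidence for reversal comes from hydrogel organic transistors, we will assume no direction or window for graphene.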